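Molecules that migrate together are easily mistaken for a single, expected species. On blots of brain extract, secreted amyloid precursor protein runs very near its uncut parent. An antibody to a domain present in both reports their sum, which may then be entered as the secreted amount.

Preparations of antibody Fab fragments can similarly conceal pairs of heavy chains among the proper heavy-light pairs. Both weigh about 50 kDa, so a clean band exaggerates the amount of working antibody. In each case, only a second property exposes the extra species.

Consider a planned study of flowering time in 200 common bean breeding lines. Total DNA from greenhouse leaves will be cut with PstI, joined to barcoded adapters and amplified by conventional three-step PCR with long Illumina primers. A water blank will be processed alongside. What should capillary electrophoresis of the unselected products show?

This readout also assigns identity by migration, so any very short product risks being counted as primer dimer. The trace corresponds to the gel, and dimer to the expected protein. The hidden species must be learned from bean itself: expect the broad library to be accompanied by a prominent product near 90 bp, missing from the blank. Calling it dimer would direct troubleshooting toward reagents and away from the extract.

The product most likely depends on mitochondrial DNA, on which the primers seem to find partial matches. Suppression therefore addresses both template and annealing. Ground leaf is suspended in buffer with 0.5% Triton X-100 to dissolve organelle membranes, and DNA is extracted from nuclei collected at 200 g for 10 minutes. PCR then alternates 20 seconds at 95°C with 20 seconds at 72°C for about 24 cycles.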